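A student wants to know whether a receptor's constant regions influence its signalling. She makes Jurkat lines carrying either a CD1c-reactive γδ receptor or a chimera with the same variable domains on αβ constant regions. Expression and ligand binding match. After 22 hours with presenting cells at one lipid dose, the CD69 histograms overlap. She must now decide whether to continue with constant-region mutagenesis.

1. What would be wrong with dropping the project now?

   It would treat matching late signals as matching sensitivity. CD69 saturates, so a receptor roughly tenfold less sensitive can pull level overnight.

2. Which experiment should guide her decision?

   She should titrate the lipid, read CD69 at about 4 hours and compare the doses giving equal responses. A shift, with matching 4-hour anti-CD3 responses, would justify mutagenesis.

3. How firm is that timing?

   It is only lightly tested. She should sample 2, 4, 6 and 20 hours, choosing a time when the stronger response is evident but still increasing.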